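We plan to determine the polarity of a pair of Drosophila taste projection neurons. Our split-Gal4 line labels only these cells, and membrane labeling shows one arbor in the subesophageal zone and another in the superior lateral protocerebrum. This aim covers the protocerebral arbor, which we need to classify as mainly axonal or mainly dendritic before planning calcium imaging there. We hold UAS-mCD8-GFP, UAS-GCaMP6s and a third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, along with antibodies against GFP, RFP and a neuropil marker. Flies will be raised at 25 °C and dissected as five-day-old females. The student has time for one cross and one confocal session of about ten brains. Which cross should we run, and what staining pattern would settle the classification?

You have a line that labels only one pair of cells, with two well-separated arbors. Taste information arrives in the subesophageal zone, so we might expect input there and output in the protocerebrum, but a membrane label cannot show that. Neither can GCaMP alone, since calcium rises in both compartments. Your DenMark, synaptotagmin-eGFP stock marks dendritic membrane and synaptic vesicles in the same animal.

Now suppose the protocerebral arbor looks greener than red. Could that happen without its being an axon? The two antibodies differ in brightness, so comparing colors at one site says little. The arbors also differ in depth and branch density, so comparing one color between sites could mislead. However, antibody brightness applies to both arbors, while depth and density affect both colors in roughly the same way. None of these should reverse the balance of markers between arbors in one brain.

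Overexpression could push either marker into the wrong compartment. That would tend to blur a real separation, though, and your rearing conditions give no special reason to expect severe spillover. Signal from neighboring neurons is not a serious concern with such a clean driver. Nor do you need mCD8-GFP to find the arbors, since you know their positions, and it would be indistinguishable from the vesicle marker.

Finally, fly dendrites often carry some release sites. A few green puncta therefore would not make an arbor axonal, but your question is only which character predominates, and ten brains should show that.

Cross the split-Gal4 line to UAS-DenMark, UAS-synaptotagmin-eGFP, and stain female progeny lacking balancers for GFP, RFP and neuropil. As the one precaution, image both arbors in each brain with the same nonsaturating settings. Call the protocerebral arbor mainly axonal if it consistently carries abundant synaptotagmin-positive boutons with little DenMark, while DenMark concentrates in the subesophageal arbor. The reverse pattern means mainly dendritic, and strong labeling with both means mixed. I expect the axonal result, and I am quite confident this single cross will be enough to plan your imaging.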